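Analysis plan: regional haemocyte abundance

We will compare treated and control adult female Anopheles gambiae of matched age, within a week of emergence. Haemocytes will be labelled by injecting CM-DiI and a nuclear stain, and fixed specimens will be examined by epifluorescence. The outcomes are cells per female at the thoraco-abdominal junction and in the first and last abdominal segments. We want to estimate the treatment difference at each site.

Two of these sites lie right beside the flight muscles. Opening the thorax and abdomen can depress first-segment counts while leaving enough cells for the specimen to look normal. Our strong suspicion is that muscle torn in the process soaks up dye and drowns out the cells next to it.

We will therefore fix females at five to six days old and remove just the head, legs and wings. The junction and first segment will be scored through the dorsal cuticle at 200–400×. An object will qualify if it carries both labels and spans 9–18 µm. We will compare visibility between groups if treatment could affect pigmentation or autofluorescence, and describe the outcome as identifiable cells, since a closed specimen may conceal some.

The last segment, the eighth, has very few haemocytes and can be read either way. We will score it after dissection in both groups. Treatment differences will be estimated separately by site, and only counts made before opening will enter the junction and first-segment analyses.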